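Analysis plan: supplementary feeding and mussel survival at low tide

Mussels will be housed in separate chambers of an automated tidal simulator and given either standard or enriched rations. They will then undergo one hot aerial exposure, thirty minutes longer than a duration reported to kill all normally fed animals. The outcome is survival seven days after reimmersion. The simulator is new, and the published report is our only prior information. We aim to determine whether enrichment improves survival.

Complete mortality in a small sample is compatible with substantial survival in the population. After n deaths in n animals, the one-sided 95% upper limit is 1 − 0.05^(1/n), falling from 95% for one animal to 10% for thirty. The reported duration may depend on one mussel, and our longer exposure could leave half the controls living. We will therefore treat the baseline as unverified.

Sample size will assume 50% control survival and 90% with enrichment. The control figure is a planning assumption, which our data will check. For 80% power at two-sided 5% significance, 16p(1 − p)/d² + 2/d, with mean survival p = 0.7 and difference d = 0.4, gives 26 mussels per ration.

Rations will be randomized and both groups exposed simultaneously. We will report counts and a two-sided Fisher's exact test. If equipment failures leave only a few enriched survivors and one dead control, the result will be declared inconclusive. Any historical comparison must hold at the baseline's upper limit.

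Gill damage will be scored in both groups on a predefined scale, including in apparently healthy survivors.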